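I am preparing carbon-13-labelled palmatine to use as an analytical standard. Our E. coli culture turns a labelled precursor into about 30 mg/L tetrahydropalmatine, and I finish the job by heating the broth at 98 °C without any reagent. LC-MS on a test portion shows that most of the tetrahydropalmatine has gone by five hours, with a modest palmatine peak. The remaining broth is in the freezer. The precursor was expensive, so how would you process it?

Budget about 36 hours of heating, and let the palmatine concentration decide when you extract. This oxidation removes four electrons, but the starting peak vanishes at the first step. At five hours, much of your label probably sits in intermediates that could still become palmatine. In yeast broth, a day and a half can deliver roughly four times what four hours does. That figure is not established for E. coli, so try a small portion first.

Thaw enough for replicate capped vials with equal air space. Assay them unheated and at 4, 12, 24, 36 and 48 hours, remembering the mass shift from your label. Choose the time after which palmatine stops increasing beyond replicate scatter, and continue if the last interval still shows a gain.

To find your yield, subtract the unheated palmatine from the final value and divide by the initial tetrahydropalmatine, all in moles. Even yeast broths vary from around one third to four fifths, so promise nobody a quantity yet. If you heat the bulk in a larger vessel, confirm the plateau there too.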